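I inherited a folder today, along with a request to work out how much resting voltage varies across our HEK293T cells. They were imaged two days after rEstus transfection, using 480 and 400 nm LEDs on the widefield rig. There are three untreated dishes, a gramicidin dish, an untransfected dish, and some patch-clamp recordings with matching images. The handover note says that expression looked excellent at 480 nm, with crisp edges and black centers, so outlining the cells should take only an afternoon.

What catches my eye is that localization was judged only at 480 nm. Those black centers could be full of spots at 400 nm, probably because acidic endosomes and Golgi favor the neutral chromophore. Such spots would swell my denominator without reporting surface voltage. Around a typical resting potential, an extra tenth in F400 means something like 10 mV of false depolarization.

Since I am being asked about variation, filled outlines are especially risky. Unequal internal stores would look like unequal voltages. The untransfected dish has no sensor with which to correct that, and a whole-cell calibration would cancel only the mean error.

So I will work through the folder this way.

1. I'll throw away about a second at the start of illumination, while the sensor is still photoswitching.
2. I'll follow each cell's edge at 480 nm with a band no thicker than the bright rim.
3. I'll lay that band over the 400 nm frame and drop stretches beside internal spots or with poor surface labeling. These two selection steps deserve most of my time.
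4. From exactly the same pixels in each image, I'll get R = (mean F480 − background480)/(mean F400 − background400), double-checking the background for the dim 400 nm channel.
5. After confirming that the patched cells shared our optics and buffered pH, I'll select their pixels identically and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Their separate curves ought to lie almost on top of one another.
6. With the four fitted constants, I'll calculate V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], distrusting anything near the flat ends.

The case for rim selection rests on qualitative evidence, so I want to test it here. If thickening a band inward lowers R, I'll keep it thin. The gramicidin dish, assuming it received 1 µM, should bunch near 0 mV. Any very positive cell sends me back to its 400 nm image before I report the spread.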